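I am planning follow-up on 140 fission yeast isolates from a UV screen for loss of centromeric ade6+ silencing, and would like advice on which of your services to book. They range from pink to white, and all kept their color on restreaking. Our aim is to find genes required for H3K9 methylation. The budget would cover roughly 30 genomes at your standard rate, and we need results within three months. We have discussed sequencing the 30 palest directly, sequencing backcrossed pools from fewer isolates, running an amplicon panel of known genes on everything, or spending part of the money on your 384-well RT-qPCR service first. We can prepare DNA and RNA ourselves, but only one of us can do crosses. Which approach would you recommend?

I would book whole-genome sequencing, after some inexpensive sorting in your own lab. The 30 palest could miss the mutants you want, so check your native ade6 allele. Complete loss of H3K9 methylation tends to look nearly white with ade6-m210 but pink with ade6-DN/N, where whiter isolates can instead have chaperone, transcription or pigment defects. Shades vary between labs, so plate your isolates beside a clr4 deletion with the same allele.

1. In weeks 1 to 3, measure dg/dh transcripts by RT-qPCR, with parent and clr4 deletion controls, to remove reporter-only effects. Book the 384-well service if it costs no more than a few genomes.
2. In weeks 3 to 5, run H3K9me2 ChIP-qPCR on the best 40 or so, because many silencing mutants retain methylation. Favor those matching the clr4 deletion in color, with a few from across the range.
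3. By week 6, submit about 20 isolates with reduced methylation, plus the parent. Favor independent mutagenesis batches, and look for known genes and genes hit more than once.
4. Spend the remaining genomes on backcrossed pools from three or four unexplained isolates, using 20 to 30 pale segregants and a matching red pool for each. This separates causal changes from UV passengers with few crosses. Start crossing the strongest candidates while sequencing runs, and confirm turnaround for both rounds when booking.

The amplicon panel is the better first step only if covering all 140 costs just a few genomes, since it cannot find new genes. If ChIP at this scale is impractical, choose on transcript levels and test methylation after sequencing. Leave two weeks to begin confirming candidates by complementation.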